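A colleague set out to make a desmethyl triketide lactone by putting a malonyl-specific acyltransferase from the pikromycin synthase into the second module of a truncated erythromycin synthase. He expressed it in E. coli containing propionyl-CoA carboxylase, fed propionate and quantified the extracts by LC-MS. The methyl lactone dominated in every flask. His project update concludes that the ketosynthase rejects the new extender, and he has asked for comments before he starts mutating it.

The measurements may be sound, but they do not establish gatekeeping. His feed raises methylmalonyl-CoA, whereas malonyl-CoA is tightly controlled, spent on fatty acids and depleted once growth stops. Since desmethyl/methyl is approximately module selectivity multiplied by [malonyl-CoA]/[methylmalonyl-CoA], a working malonyl domain can give a twentyfold or greater excess of methyl product. Replicate flasks all share that bias. He should mark the swap as undetermined and retest it with a better supply, which can change the ratio more than a hundredfold.

The essential change is to give the host Rhizobium trifolii matC and matB, encoding a malonate importer and a malonyl-CoA ligase. Feeding malonate to his present strain would achieve little. Integration at a neutral site under lacUV5 saves a plasmid. I would avoid the importers MadLM and MdcF, which can be toxic when induced.

He should grow the cultures in rich defined medium to OD600 0.6, cool them to 18 °C, and add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate for a six-day incubation. Propionate stays because the rest of the synthase needs it. Biotin synthesis should also stay intact, because his carboxylase depends on biotin.

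The comparison needs the old and new hosts, each with and without malonate. He can then titrate malonate at constant propionate, following titre and growth, since high doses slow the cells. His update should list both absolute titres and their molar ratio for every host and feed. The convincing sign would be more desmethyl lactone, dependent on both matBC and malonate.

He should base his decision on the supplemented cultures. There is little evidence on how consistently different domains respond, and titres may stay modest. If the ratio scarcely shifts, he should verify that malonyl-CoA rose, using LC-MS or a parallel RppA culture, whose flaviolin absorbs at 340 and 520 nm. Once that is confirmed, folding and gatekeeping become worth investigating.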